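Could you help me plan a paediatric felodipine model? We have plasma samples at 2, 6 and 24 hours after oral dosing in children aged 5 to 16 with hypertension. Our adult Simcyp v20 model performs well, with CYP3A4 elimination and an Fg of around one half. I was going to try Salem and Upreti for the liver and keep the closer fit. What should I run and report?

Oral exposure reflects the gut wall as well as the liver: AUC = dose × fa × Fg × Fh / CL, where the fractions are those absorbed, escaping gut metabolism and escaping hepatic first pass. Your two runs would alter both organs, since v20 supplies intestinal maturation with Salem and none with Upreti.

Build a grid of six runs instead. Cross the two liver choices with a maturing gut, a flat gut and a gut given Upreti's hepatic parameters. Type in each intestinal curve after choosing the liver profile, and hold CYP3A5 ontogeny constant. Verify the changes in the abundance, Fg and clearance outputs by age.

Calculate predicted/observed ratios for AUC, peak and trough. With only three samples, read the predicted peak at the observed peak time. Report 10^mean(|log10 ratio|), where up to 2 is acceptable and up to 1.25 is good, and look for ratios that stay level across ages. Should the liver ranking flip between gut curves, report hepatic maturation as unresolved.

Upreti in both organs may correct overprediction in younger children, but experience differs between laboratories, so test that for felodipine.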